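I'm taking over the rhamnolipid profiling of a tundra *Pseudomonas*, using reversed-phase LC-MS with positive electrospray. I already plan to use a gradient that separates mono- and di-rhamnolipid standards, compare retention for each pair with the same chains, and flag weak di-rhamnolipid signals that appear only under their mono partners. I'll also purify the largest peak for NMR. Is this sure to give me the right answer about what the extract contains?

It will identify the main component of the peak I purify, and it is a workable way to pick out doubtful ions. It can't guarantee that the extract has no di-rhamnolipid at all.

The pattern I'm guarding against occurs in an Arctic *Pseudomonas* strain. Small signals with di-rhamnolipid masses ride along with the mono-rhamnolipids that share their chains, and they even get network nodes. Once those peaks are isolated, NMR reveals only mono-rhamnolipid. Loose rhamnose joining intact molecules in the source is the likely story, but it hasn't been demonstrated. A real trace could fail to resolve and also escape NMR, which is why I'll keep the word "suspected."

That uncertainty doesn't weaken the case for my plan. Exact masses, sugar losses and network links can't tell me what existed before ionization, and automatically choosing the heavier ion as parent might lose me the major product.

First, I'll verify that the standards separate on my column, because coelution tells me little otherwise. I'll then inject the standard mixture and extract with about the same amount of mono-rhamnolipid in each.

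Next, I'll lay the 673.377 trace over the 527.319 trace, these being sodiated Rha-Rha-C10-C10 and Rha-C10-C10. A bump of 673 within the resolved mono standard will show that my instrument produces it. I'll work through the extract's other same-chain pairs at the same 146.058 Da spacing. My strain may well make di-rhamnolipids, so any that has its own peak at a standard's retention time gets counted.

Finally, I'll count anomeric signals in the purified material. A single one, with the proton around 4.6–4.8 ppm and the carbon around 99–100 ppm, means that the main component is a mono-rhamnolipid.

I'm going ahead as planned. For each weak heavier ion found only beneath its partner, I'll report the mono-rhamnolipid and note the ion as a suspected artifact.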